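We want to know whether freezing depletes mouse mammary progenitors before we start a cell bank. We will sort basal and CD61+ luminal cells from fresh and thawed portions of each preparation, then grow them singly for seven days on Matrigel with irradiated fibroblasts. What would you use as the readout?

Be wary of any readout that requires a minimum amount of growth. Detection floors remove the weakest real signals first. In mass spectrometry, an intensity filter can spare a compound's main ion while erasing the faint companions needed to assign its mass.

Counting visible organoids likewise spares large basal clones but misses about half the productive luminal wells. If thawed cells grow more slowly, which needs checking, more clones could slip from view and you would mistake that for progenitor loss.

Replate each well separately on day 7, whether or not you see anything. Use irradiated fibroblasts, colony medium with 10 µM Y-27632, and 5% oxygen, then count colonies after 6–7 days. Compare fresh and thawed cells on two separate measures: the fraction of wells giving colonies, and output per positive clone, corrected for the fraction plated.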